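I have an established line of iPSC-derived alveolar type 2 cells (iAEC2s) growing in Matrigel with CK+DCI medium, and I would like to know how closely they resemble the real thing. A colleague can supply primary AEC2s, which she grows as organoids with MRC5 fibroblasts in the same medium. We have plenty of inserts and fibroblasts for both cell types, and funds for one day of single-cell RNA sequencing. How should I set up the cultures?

Each transcriptome records a cell's surroundings as well as its origin. Primary AEC2s need fibroblasts in CK+DCI, but within a week MRC5 cells lower SFTPC in iAEC2s and push some into a KRT17-positive transitional state. Sharing feeders would therefore understate the resemblance.

Keep your iAEC2s feeder-free. Start primary cocultures about 21 days before capture and iAEC2s about seven days before, aiming for similar confluence. Report that feeders and duration differ.

Evidence for this effect covers one iPSC line, so check yours by measuring SFTPC and KRT17 after a week with and without MRC5.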